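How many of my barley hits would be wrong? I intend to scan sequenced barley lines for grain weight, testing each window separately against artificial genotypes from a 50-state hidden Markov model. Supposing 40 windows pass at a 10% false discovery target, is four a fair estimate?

Check before quoting four. Those controls, called knockoffs, overshoot the target in simulated European-like human sequences tested window by window. Barley is an unsettled case, but the same behaviour would make four too low.

Simulate a few hundred traits on a typical 200 kb of your genotypes, with effects strong enough to yield hits. Run your pipeline and average the share of selected windows without a causal variant (zero for empty lists), separately for rare and common variants. If both meet 10% within simulation error, keep your estimate. Otherwise, report the simulated rates.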